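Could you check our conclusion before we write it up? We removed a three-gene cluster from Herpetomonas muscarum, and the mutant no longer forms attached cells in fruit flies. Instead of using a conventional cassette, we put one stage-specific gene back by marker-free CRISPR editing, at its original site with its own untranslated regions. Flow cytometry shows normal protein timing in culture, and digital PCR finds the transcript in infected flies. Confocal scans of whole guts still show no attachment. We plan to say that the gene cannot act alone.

Stain for the protein in parasites from the fly, comparing your edited line with one carrying the intact cluster in its original order and spacing. Trypanosomatids regulate expression largely after transcription, so even a clean edit can give normal protein in culture and RNA in flies, yet no detectable protein there. Neither of your instruments has tested that.

Infect flies with both lines, wild type and the deletion together. Dissect when wild type expresses the protein, including a time before the lines diverge if expression starts that early. Image cultured add-back cells at identical settings, and take background from gut-derived deletion cells. Assign stages by shape, then compare intensity, location and the fraction of positive cells within each stage.

Your conclusion holds if the edited line expresses the protein properly and only the intact cluster restores attachment. If protein is missing from a stage that has it in controls, suspect the construct. If cells never reach that stage, the absence could be cause or consequence. Both absences leave sufficiency unresolved.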